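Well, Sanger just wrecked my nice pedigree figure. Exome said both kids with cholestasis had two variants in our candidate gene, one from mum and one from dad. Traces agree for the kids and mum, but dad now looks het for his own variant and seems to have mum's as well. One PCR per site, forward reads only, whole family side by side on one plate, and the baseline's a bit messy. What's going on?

My bet is that dad's reaction for mum's site picked up someone else's DNA or PCR product. Everyone else in the family carries that variant, and they were right beside him on the plate.

First look at that position in his exome BAM. With 30 or more well-mapped reads and none showing the variant, he is very unlikely to be het. Then compare his trace with the others. In order of likelihood:

- Carryover or a wrong well would give a real second peak, often smaller than mum's if it's contamination. A clean het at both sites suggests a child's DNA went in instead of his. Fresh template and a new PCR fix both.
- Noise would give similar little peaks under neighbouring bases, especially in the first 40 or so. Better cleanup and a reverse read should remove it.
- The exome could have missed a real variant, which is plausible mainly if his coverage there is poor or some reads show it.

Repeat both sites from dad's original stock, with fresh reagents and primer dilutions, and sequence both directions. Set him up first in separate tubes, then add mum as a positive control, an unrelated normal and a water blank. Don't just resequence the old product, since any contamination is already in it. The normal is particularly useful, because if it shows the same peak you have an assay problem and need new primers, checked against any paralogues.

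If the peak persists only in dad and the known carriers, get a fresh sample and confirm its identity with STRs or a few SNPs from his exome. Should he really carry both, you'll need to phase them: the kids could have inherited both on one paternal chromosome, while a healthy father with them in trans would count against your candidate.

I'd hold off redrawing the figure, as it will probably survive the repeat.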